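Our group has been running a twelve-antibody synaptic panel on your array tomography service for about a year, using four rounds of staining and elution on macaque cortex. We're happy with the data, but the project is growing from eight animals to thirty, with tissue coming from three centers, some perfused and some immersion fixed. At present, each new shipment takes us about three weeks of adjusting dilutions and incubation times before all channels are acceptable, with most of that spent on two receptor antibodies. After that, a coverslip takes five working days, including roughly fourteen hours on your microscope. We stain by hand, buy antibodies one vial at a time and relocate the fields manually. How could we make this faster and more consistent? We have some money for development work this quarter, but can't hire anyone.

I'd spend the money on eliminating the three weeks of reoptimization. Screen replacements for the two receptor antibodies, preferably recombinant monoclonals, on perfused and immersion fixed tissue from all three centers. Ask suppliers for sibling clones too, since clones from one immunization can tolerate tissue processing very differently. Put the winners in round one, before elution can damage their epitopes, and lock one protocol per fixation type.

Then buy single lots for the whole study, and agree on fixative, timing and slice thickness across centers. Check each shipment with one run beside reference sections, adjusting only if it fails preset criteria.

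Next, ask us about automating field relocation using fiducials and saved coordinates. Staggering two coverslips lets one stain while the other images. An automated stainer comes last, since it won't shorten incubations.

Balance experimental groups across centers and fixation types, because some staining differences will remain.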